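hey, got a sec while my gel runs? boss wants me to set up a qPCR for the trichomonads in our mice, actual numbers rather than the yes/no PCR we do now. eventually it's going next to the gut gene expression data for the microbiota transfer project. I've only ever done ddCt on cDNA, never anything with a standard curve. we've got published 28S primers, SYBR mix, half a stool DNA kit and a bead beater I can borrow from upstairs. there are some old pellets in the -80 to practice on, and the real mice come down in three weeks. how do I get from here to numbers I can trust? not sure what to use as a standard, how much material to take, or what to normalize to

Use a synthetic DNA fragment containing your 28S amplicon as the standard, take weighed cecal contents at cull, and report copies per mg. Stool can miss a drop in cecal load, which tends to track ileal tuft cell transcripts better. Freeze a pellet per mouse too, so you can compare both. Three weeks is enough.

1. Order the fragment today, checking that the primers match your species. Calculate copies from its concentration and length.
2. Make tenfold dilutions from 10 million to 10 copies per reaction in TE with carrier DNA. Handle the concentrated stock away from your PCR setup, since it contaminates easily.
3. Bead beat about 150 mg of cecal contents (20 to 50 mg for practice pellets) before and after five minutes at 95°C, keeping beating time and elution volume fixed. Include an extraction blank, and reserve enough columns for the real mice.
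4. Run 2 µL in triplicate, with the curve and water controls on every plate. You want 90 to 110% efficiency, R² above 0.98 and one melt peak. Protist-free stool should be negative.
5. Test the old pellets, and later a few cecal extracts, neat and at 1:10. A gap well under 3.3 cycles means inhibition, so dilute all samples. Extract split samples too, aiming for agreement within twofold.
6. Multiply copies per reaction by the dilution and by elution volume over template volume, then divide by mg.

Don't normalize to bacterial 16S, because the transfer could change it. Also, 28S is multicopy, so if your boss wants organisms per mg, calibrate by spiking hemocytometer-counted protists into negative cecal contents before extraction. That's only approximate, since DNA content varies between life stages.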